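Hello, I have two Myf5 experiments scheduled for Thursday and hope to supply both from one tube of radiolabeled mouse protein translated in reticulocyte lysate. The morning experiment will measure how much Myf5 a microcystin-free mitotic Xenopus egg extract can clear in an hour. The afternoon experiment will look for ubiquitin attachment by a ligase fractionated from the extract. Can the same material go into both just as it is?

Reserve the afternoon's share first and leave it untreated. Dephosphorylation strongly reduces ubiquitylation of Myf5 by the fractionated ligase.

The morning needs more preparation. Whole mitotic extract degrades untreated reticulocyte Myf5 less completely than dephosphorylated Myf5, so using it alone would understate clearance.

Divide the remainder three ways. One portion stays untreated. Another spends 30 minutes at 37°C with agarose-bound alkaline phosphatase, enough to reduce Myf5 to its fastest band. The third has the same incubation with plain beads. Desalt all three through spin columns in 20 mM Tris-HCl, pH 7.5.

Start parallel reactions at 25°C with 2 µL of substrate and 18 µL of the same extract, sampling from zero to 60 minutes. On the SDS gel, express all Myf5 bands together as a fraction of their initial total. Examine rates and endpoints, and repeat on another day.

If the portions agree, carry on with untreated protein. If plain beads change the result, use that mock as your baseline. If only phosphatase changes it, report clearance both with and without treatment.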